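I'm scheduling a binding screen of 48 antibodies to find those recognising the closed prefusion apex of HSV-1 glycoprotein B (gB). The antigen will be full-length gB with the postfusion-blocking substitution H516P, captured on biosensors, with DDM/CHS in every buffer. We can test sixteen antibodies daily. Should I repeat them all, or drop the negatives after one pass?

A membrane protein might precipitate on dilution, but we have detergent throughout. My concern is trusting an edit to remove one property and spare the rest, when properties often rest on common structure. A polymerase loop deletion, for instance, can take a DNA-gripping hinge residue with it.

H516P is thought to disfavour a straight central helix, which closed gB needs just as postfusion gB does. Probably for that reason, it traps a primed intermediate with an open apex. Antibodies needing a sealed apex could fail every repeat, and I'd discard the very ones we want.

The antigen has to change first. I'll order proline-free S392C/A527C, whose disulfide holds gB uniformly closed, plus gently extracted full-length wild type, which is about 80% closed and has an undistorted 392 loop. I'll verify both by cryo-EM, since "prefusion-specific" antibodies may bind either state. Then I'll run all 48 against both before dropping any.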